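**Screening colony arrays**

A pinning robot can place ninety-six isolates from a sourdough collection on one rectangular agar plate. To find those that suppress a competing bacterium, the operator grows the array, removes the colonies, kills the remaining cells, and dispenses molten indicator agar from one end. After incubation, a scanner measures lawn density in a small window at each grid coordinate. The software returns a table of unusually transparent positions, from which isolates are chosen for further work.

An inhibitor that moves slowly through agar may still move far across it. Flowing overlay can apparently pick up surface peptide and deposit it in ribbons and isolated patches. One producer may thus clear several coordinates, each of which the software counts as a separate hit.

Always view the full plate image, including the spaces between windows. Trace ribbons toward possible origins, without attributing isolated clearing by proximity. Then assay candidates on individual plates, alongside a blank, widening to the whole array if the origin remains uncertain. Accept an isolate when it repeatedly inhibits alone, however irregularly.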